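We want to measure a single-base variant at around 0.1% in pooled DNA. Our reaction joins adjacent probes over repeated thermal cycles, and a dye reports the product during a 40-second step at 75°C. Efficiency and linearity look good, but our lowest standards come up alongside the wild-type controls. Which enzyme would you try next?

Shorten that 75°C read to your instrument's reliable minimum before buying another enzyme. Ligase appears to join probes falsely even 5–10°C above their predicted melting temperatures. Those products amplify, so ten needless seconds can raise detection and quantification limits roughly threefold while efficiency looks normal. Also give each strand one shorter probe, melting at 65–67°C beside a partner at 69–70°C. The gain is not well established across assays, so run standards and about 25 wild-type samples at each duration, and see whether 0.1% crosses at least three wild-type standard deviations before the wild-type mean.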